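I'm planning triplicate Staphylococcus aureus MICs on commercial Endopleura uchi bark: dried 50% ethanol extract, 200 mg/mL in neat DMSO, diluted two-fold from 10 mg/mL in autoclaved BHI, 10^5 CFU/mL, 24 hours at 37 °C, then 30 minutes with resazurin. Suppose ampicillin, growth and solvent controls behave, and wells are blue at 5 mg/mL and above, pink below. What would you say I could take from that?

I'd take that as an MIC of 5 mg/mL against your strain under these conditions, which is real but weak activity. With two-fold steps, the actual threshold lies above 2.5 and no higher than 5 mg/mL.

Blue means there was too little metabolism to reduce the resazurin, while pink indicates growth. Your 5 mg/mL wells contain 2.5% DMSO, which S. aureus ordinarily tolerates, and the solvent control confirms that, so the inhibition belongs to the extract.

Commercial bark isn't sterile, so I do wonder whether something carried over could be turning the lower wells pink and hiding a better MIC. But the broth is autoclaved, and the extract has been through 50% ethanol, drying and neat DMSO, which should leave little beyond the odd spore. Any survivors would be most numerous in the wells given the most extract, and those are blue. To mislead you, they would have to turn up in the more dilute wells of every replicate and grow at a concentration that stops the staphylococci. The 10^5 CFU/mL you deliberately added is a much more likely explanation for the pink, so I'd trust the endpoint.

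For scale, crude extracts usually attract interest at MICs below roughly 1 mg/mL, so I wouldn't call this potent. Describe it as growth inhibition, since a blue well can hold either dead or arrested cells, and report 5 mg/mL in BHI at 24 hours.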